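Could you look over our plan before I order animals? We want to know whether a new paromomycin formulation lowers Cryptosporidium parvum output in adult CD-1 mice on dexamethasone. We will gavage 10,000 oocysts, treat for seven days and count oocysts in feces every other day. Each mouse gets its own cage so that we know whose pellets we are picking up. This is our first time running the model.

Keep four mice per cage throughout, and get identifiable pellets by placing each marked mouse in a clean beaker for about ten minutes. Living alone can weaken this infection so much that nearly half your controls may never shed detectably, with output many times lower. That leaves paromomycin little to reduce, whereas nearly all grouped mice should shed. Randomize whole cages, and account for cage in both sample size and analysis. The size of the housing effect is uncertain, so first pilot untreated controls in the housing you will use.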